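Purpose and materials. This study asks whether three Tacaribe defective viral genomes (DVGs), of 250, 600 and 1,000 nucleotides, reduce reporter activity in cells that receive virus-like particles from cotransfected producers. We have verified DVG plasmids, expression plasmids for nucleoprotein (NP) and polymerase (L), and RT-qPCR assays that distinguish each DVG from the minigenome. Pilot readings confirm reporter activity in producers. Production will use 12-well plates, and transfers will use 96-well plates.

Primary outcome. Conclusions will rest on untransfected targets, provided they pass the signal checks below. Targets overexpressing NP and L are brighter, but can show almost no inhibition even when particles contain less minigenome. Relief of competition for replication machinery is the likely explanation.

Producer conditions. We will titrate minigenome, NP and L to obtain strong luminescence with limiting helpers, confirmed by a clear drop when both helpers are halved. The minigenome will encode nanoluciferase, glycoprotein and matrix protein and be near natural segment length, because short reporters can miss interference by mid-sized DVGs. Every run will include no-DVG and no-L producers.

Transfer. At 72 hours, each supernatant will be shared between untransfected targets and a secondary set expressing NP and L. Both will be read 72 hours afterward.

Acceptance. The no-DVG signal in untransfected targets must clearly exceed the no-L background and decrease across a supernatant dilution series.

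Calculation. For each independent run and target condition, R = DVG signal / no-DVG signal. An R consistently below one in untransfected targets will count as carryover. An accompanying R near one in supplemented targets will be interpreted as masking and will not overturn that finding.

Fallback. If helpers are needed for measurable signal, the starting dose will be the producer dose multiplied by target well area over producer well area. We will titrate from there and repeat the dilution series before reporting any absence of effect.

Particle RNA. Minigenome and DVG RNA will be measured in released particles. We will attribute reduced luminescence to continued competition, beyond reduced delivery, only after a further comparison at matched minigenome input.

Limits. Masking is documented only under a narrow set of conditions, its mechanism is not established, and it is unknown whether low helper doses cause it. We will therefore report both target conditions throughout.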